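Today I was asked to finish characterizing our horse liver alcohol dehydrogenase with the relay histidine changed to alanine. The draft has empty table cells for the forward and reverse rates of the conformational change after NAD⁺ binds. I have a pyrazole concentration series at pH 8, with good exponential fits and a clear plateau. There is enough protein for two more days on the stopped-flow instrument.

I must repeat the measurement with chemically different traps before filling those cells. Trifluoroethanol skips adduct formation, and caprate arrives already ionized. Pyrazole needs both proton loss and adduct formation once bound, so without the histidine its plateau may just be the speed of that chemistry. Adding more cannot speed up a first-order step.

On day one I'll follow tryptophan quenching in mutant and wild type, using 2 µM sites, 0.05–1 mM NAD⁺ and 4–30 mM trifluoroethanol. Day two goes to caprate and matching pyrazole runs. For each trap I'll compare the two proteins' limiting rates, and those rates divided by the half-saturating NAD⁺ concentration. If only one trap shows a big loss, its chemistry is the likely culprit.

The table values will come from a global kinetic simulation fitted to the fastest trap's curves, with each enzyme species allowed its own brightness. Provided traps bind after closure, one pair of closure constants should serve all three, and I'll discard any model that demands otherwise. A footnote will say that even the fastest trapping may be partly limiting.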